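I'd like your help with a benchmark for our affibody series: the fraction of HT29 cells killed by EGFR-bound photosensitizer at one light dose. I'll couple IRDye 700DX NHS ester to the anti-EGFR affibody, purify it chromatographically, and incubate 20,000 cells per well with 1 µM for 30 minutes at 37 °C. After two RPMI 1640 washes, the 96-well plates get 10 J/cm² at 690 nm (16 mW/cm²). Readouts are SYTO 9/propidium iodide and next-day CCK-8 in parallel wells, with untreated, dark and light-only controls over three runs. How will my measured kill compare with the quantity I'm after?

I'm looking for anything that could kill these cells besides dye held on EGFR, starting with the dye itself. IRDye 700DX is heavily sulfonated and very water-soluble, so it has little tendency to enter membranes, and chromatography should remove the hydrolysed ester. If each wash leaves roughly 5% of the liquid, 1 µM falls to a few nanomolar, and lower again with fresh medium. Singlet oxygen travels only a fraction of a micrometre, so that dilute remainder should do little compared with dye concentrated on receptors. Nonspecific binding would have to approach the receptor-bound load to matter, which seems unlikely for this conjugate after washing.

Then I consider the medium and the lamp. RPMI contains riboflavin, which is a photosensitizer, but neither it nor phenol red absorbs appreciably at 690 nm. The exposure lasts about ten and a half minutes, and 16 mW/cm² should cause little heating. The light-only wells cover that and the time outside the incubator, while the dark wells cover any effect of the affibody itself. HT29 cells adhere well enough to tolerate two gentle washes.

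Could the reagents distort the readouts? The dye absorbs well away from the 450 nm CCK-8 measurement, and very little remains. SYTO 9 and propidium iodide arrive after treatment, so they can't sensitize it. Early staining can miss cells that die later, and CCK-8 includes slowed growth, but this dye mainly causes rapid membrane damage, so I expect modest differences. I would stain without washing away detached dead cells.

I expect your measured kill to be a fair estimate of killing by EGFR-bound photosensitizer at 10 J/cm², including conjugate internalised with the receptor during incubation. Blocking with excess unlabelled affibody would document the specificity, but the plan should give you a usable benchmark as it stands.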